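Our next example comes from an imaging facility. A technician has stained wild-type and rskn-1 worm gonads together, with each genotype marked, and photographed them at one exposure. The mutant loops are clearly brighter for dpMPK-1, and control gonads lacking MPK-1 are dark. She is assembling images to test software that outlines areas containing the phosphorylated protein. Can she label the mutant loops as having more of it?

Yes, she can. Some of you will hesitate at that genotype, so recall when it causes trouble. The mistake comes when we turn a bright loop into a prediction about oocyte growth. Animals lacking rskn-1 have normal oocytes, and the mutation counters activated Ras and aggravates weak mpk-1. Ras is thought to shrink oocytes by acting too soon, in early pachytene. For a claim about function, we would therefore want regional measurements and sensitized crosses, just as we would for lip-1, where labs disagree even about the direction of change.

But look at what her software does. It outlines phosphorylated protein, which is exactly what the antibody detects. She is making no inference about downstream output. Shared staining and exposure make the comparison fair, and the dark controls support specificity.

So she goes ahead in the ordinary way. She excludes saturated images, subtracts background, draws the positive areas by hand, and compares the software's outlines with hers. Her label reads "increased dpMPK-1 in the loop," and no cross is needed.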